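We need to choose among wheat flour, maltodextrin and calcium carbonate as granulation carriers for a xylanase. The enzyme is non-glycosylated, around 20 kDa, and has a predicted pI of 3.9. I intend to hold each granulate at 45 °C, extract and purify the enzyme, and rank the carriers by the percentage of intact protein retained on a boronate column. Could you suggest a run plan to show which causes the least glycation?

A hasty ranking could blame a carrier for binding that comes from your buffer. In the conventional 250 mM ammonium acetate, at least one small, acidic protein without glycans gives a large retained peak before any stress, and magnesium also enlarges it. Counting all of that likely exaggerates glycation.

Begin instead with 100 mM ammonium acetate, pH 8.6, and leave out MgCl2. For that protein, this lowers unstressed binding to a few percent at little cost in glycated material. Further dilution spoils repeatability. Release the bound enzyme with 400 mM sorbitol in the same buffer, then clean with 100 mM acetic acid.

Before the full series, inject unstressed enzyme and the heated maltodextrin sample twice each at 100 and 250 mM. You want a control of a few percent and a clear, reproducible gap. If 100 mM does not deliver both, identify what is in the bound and unbound fractions by intact mass spectrometry. If it does, run all three carriers at 100 mM and favour the one whose estimated glycation rises least above the control.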